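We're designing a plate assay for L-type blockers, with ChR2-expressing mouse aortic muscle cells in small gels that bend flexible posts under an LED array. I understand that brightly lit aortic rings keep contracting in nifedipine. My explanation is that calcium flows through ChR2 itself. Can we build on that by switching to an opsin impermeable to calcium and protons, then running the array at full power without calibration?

Post bending reflects contraction driven by calcium from any source. Light opens the opsin, the cells depolarize, and L-type channels admit calcium, so a blocker shows up only as far as force depends on those channels. In ChR2 aortic rings, bright light largely removes that dependence.

That contraction needs external calcium, and entry through ChR2 is probable but unproven. Proton exit through ChR2 is likewise the likely reason that isolated aortic cells alkalinize. Your replacement opsin might avoid both problems, but it needs the same calibration, and the ring threshold of about 0.1 mW/mm² may not transfer to gels.

Establish that 1 µM nifedipine nearly abolishes the gels' KCl response. Illuminate matched wells with and without it for seven minutes per intensity. For ChR2, span about 0.02 to 7 mW/mm² at the gel, mostly below 0.2, and adapt the wavelength and range for another opsin. Calculate 1 − force(nifedipine)/force(control) at plateau.

Whichever opsin you choose, screen only where that value reaches 0.95, verify steady intracellular pH before exceeding 0.1 mW/mm², and put nifedipine wells on every plate.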